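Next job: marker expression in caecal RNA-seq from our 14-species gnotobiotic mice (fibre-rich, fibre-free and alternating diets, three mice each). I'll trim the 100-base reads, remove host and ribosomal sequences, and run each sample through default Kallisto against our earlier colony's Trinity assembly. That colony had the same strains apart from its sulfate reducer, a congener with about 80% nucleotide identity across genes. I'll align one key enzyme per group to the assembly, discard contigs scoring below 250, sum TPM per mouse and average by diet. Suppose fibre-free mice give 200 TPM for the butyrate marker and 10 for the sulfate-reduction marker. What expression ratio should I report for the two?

Dividing 200 by 10 gives 20, but that comparison assumes that reads from both markers are recovered about equally well. Pseudo-alignment itself is a minor concern: with a matching reference, Kallisto generally agrees closely with alignment-based methods, and ambiguity among contigs of one marker largely disappears when they are summed.

The different sulfate reducer matters much more. Default Kallisto needs an exact 31-base match. At 80% identity, with scattered differences, a given 31-mer matches about 0.1% of the time, and roughly 1 to 2% of 100-base reads contain a usable match. Conserved stretches help, but even a marker at 90% identity would recover only about a quarter of its reads. The butyrate producers are the same strains and suffer no such loss. The score cutoff gives no warning, because the old congener's contig will still align well to the query enzyme.

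Sulfate-reduction expression is therefore probably underestimated severalfold to many tens of times. A twentyfold loss would erase the entire difference, so even the direction is uncertain. Averaging mice preserves this bias, and identity alone cannot supply a reliable correction.

No biological ratio should be reported from these values, since 20:1 is probably a substantial overestimate. Replace the old sulfate reducer's contigs with coding sequences from the current strain, or assemble the present reads, then confirm the marker contigs and requantify every sample. The ratio can then be calculated per fibre-free mouse and reported as relative transcript abundance, which does not measure metabolic flux.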